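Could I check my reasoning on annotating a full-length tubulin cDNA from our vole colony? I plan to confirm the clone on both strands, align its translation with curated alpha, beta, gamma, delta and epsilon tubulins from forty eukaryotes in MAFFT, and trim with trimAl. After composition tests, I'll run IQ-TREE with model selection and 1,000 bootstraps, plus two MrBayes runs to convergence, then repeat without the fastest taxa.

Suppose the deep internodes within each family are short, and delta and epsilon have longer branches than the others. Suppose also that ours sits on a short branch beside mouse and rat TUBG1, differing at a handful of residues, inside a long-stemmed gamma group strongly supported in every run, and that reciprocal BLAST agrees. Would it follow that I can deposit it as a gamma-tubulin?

Assigning a protein to a family by phylogeny works best when the sequences align reliably, the candidate families are all represented, and the query has not diverged enough to lose its history. A full-length vole tubulin nearly identical to its mouse and rat counterparts fits those conditions well. Zeta tubulin is missing from the references, but placental mammals lack it, and it could not explain so close a match to TUBG1.

Long-branch attraction deserves consideration because delta, epsilon and the gamma stem are all long. It could distort the relationships among families or the position of the root. However, the vole sequence has a short branch and lies within the gamma group, so its placement rests on hundreds of closely matching residues. The long stem helps separate gamma from the alternatives, and the result survives removal of the fastest taxa. Short deep internodes likewise blur the branching order within each family without undermining membership.

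Paralogy sets a limit on how specific the name can be. Rodents carry both TUBG1 and TUBG2, whose proteins are so similar that a trimmed alignment spanning eukaryotes may retain few distinguishing sites. A claim of TUBG1 orthology would rest more securely on nucleotide and untranslated sequence. Both are gamma-tubulins, though, so the proposed annotation holds either way.

A cloning artefact or transcribed pseudogene is also conceivable, but nothing described suggests one. Reading both strands guards against sequencing errors, and a complete, highly conserved reading frame argues against a decayed copy. An occasional polymerase error could not move the protein into another family, while the differences from mouse and rat weigh against simple contamination with either.

If the results are as supposed, the conclusion follows, and the risk of assigning the wrong family is very low. The close sequence match, stable placement and reciprocal BLAST all support the same reading. The sequence can be deposited as a gamma-tubulin, as planned, with high confidence.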